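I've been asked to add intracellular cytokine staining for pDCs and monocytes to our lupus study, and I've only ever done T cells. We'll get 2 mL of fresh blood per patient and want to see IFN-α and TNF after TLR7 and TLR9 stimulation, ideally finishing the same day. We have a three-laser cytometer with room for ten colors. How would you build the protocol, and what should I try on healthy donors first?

I'd use a five-hour whole-blood stimulation with delayed brefeldin A, since adding it immediately can suppress pDC IFN-α.

1. Collect in sodium heparin and start within two hours. Mix 400 µL blood with 400 µL RPMI per tube, since lupus pDCs are scarce.
2. Set up unstimulated, R848 (1 µM, TLR7/8) and CpG-C (2 µM, TLR9) tubes. Add an imiquimod tube (5 µg/mL) if you need TLR7 selectivity.
3. Incubate at 37°C, adding brefeldin A (5 µg/mL) after one hour for R848 or imiquimod and two to three hours for CpG.
4. Add 2 mM EDTA to release monocytes, lyse red cells, wash, and apply viability dye and Fc block.
5. Stain CD3/CD19/CD56 as a dump, HLA-DR, CD123, CD303, CD11c, CD14 and CD16. Fix, permeabilize, and stain IFN-α in PE and TNF.
6. Acquire everything, aiming for at least 300 pDCs, gated as dump-negative, CD14-negative, CD11c-negative, HLA-DR-positive and CD123-bright. CD303 falls with activation.

On three healthy donors, titrate antibodies and agonists, then compare brefeldin timing and holding delays. Set cytokine gates on unstimulated cells. Expect both cytokines from pDCs and mainly TNF from monocytes with R848, but little direct monocyte response to CpG.

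CpG is the likeliest failure: in short stimulations, at least in citrate blood, it can give little or no interferon even when R848 works. This varies between labs and may differ in heparin, so check it against the same healthy donors' PBMCs. Compare hirudin tubes too, and fall back on PBMCs for TLR9 if needed. Record hydroxychloroquine and steroid doses, as both suppress these responses.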